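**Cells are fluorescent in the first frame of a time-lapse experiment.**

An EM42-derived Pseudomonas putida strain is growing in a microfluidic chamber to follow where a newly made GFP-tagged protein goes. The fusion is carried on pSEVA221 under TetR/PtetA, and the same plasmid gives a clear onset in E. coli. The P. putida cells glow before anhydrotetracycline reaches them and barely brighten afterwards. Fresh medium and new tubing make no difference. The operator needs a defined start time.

**Likely cause.** The cassette is probably already fully active. Tight control in E. coli can vanish in this host, and a low-copy backbone does not prevent it. Expect an induction ratio of about one for this combination. Raising the dose will not create an off state, and subtracting the first frame would erase real expression.

**Check.** Take the chip out of the question by using tube cultures with plain GFP in the same cassette and backbone. Grow both species with no inducer and with 0.5 µM, including empty-vector controls. Measure at zero, one and two hours by cytometry, or by imaging at fixed, unsaturated settings. From median cell intensities, compute (induced − empty)/(uninduced − empty). Bright, overlapping distributions and a ratio near one in P. putida alone indicate that regulation was lost in that host.

**Remedy.** Retune or exchange the regulator, then repeat the check. Optimize the dose only once the distributions separate.

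**Limits.** This failure is sparsely documented, and experience differs among laboratories. Other Tet cassettes, even some labeled TetR/PtetA, are inducible in P. putida, so judge each by measurement.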